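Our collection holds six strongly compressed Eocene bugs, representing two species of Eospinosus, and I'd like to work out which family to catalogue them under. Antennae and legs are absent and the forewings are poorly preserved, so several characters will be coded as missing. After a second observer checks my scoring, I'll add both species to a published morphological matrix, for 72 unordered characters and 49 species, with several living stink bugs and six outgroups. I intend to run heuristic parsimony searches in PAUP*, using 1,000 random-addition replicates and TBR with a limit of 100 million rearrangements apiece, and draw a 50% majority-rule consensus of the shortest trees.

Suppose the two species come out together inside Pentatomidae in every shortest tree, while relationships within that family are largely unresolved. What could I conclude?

The first concern is that the result might come from the search rather than the characters. For the cap to mislead, all 1,000 starts would have to miss equally short or shorter trees placing the fossils elsewhere. With about 50 taxa, 100 million rearrangements allows complete swapping on very roughly a thousand trees per replicate, so this is unlikely, especially if the best length recurs. Capped replicates may leave some tied trees uncollected, but adding those would generally reduce resolution further. Parsimony is a reasonable criterion here, and although another method might rearrange weak internal branches, nothing given suggests that it would change the family.

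Compression also does more than remove characters, since it can distort proportions and make a hidden structure look absent. That would matter if the placement rested on such scores, but coding doubtful states as missing and having them checked limits the danger. Missing entries mainly let fossils wander between positions, and these would have stayed within one family in every tree. Poor internal resolution is unsurprising with only 72 characters.

The supposed result would support cataloguing both species as Pentatomidae, with subfamily and tribe undetermined. Their grouping is consistent with a single genus, but their closest living relatives would remain unknown. The record should name the preserved characters supporting the assignment, note that it is relative to the taxa sampled, and state that it occurs in all shortest trees found, which is stronger than majority-rule agreement but is not a measure of branch support.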